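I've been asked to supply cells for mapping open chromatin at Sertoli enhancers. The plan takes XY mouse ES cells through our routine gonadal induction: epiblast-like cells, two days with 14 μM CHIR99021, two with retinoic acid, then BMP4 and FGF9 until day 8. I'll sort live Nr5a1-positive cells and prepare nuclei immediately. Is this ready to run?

Dead cells are the usual source of background in these maps, but the live sort deals with them. What holds my attention is that we push a pathway hard at the start, then want a fate which that pathway opposes. Changing the medium removes a stimulus without necessarily undoing the state it set up.

Here the push is WNT activation by CHIR99021. Whether its aftereffect is what feminizes the cells hasn't been proved, but this routine is the ovarian one, and even XY lines finish with high Foxl2 and little Amh. Nr5a1 marks both fates, so my sort wouldn't warn me. I'd hand over ovarian-like chromatin labelled as Sertoli, and real enhancers could be scored as closed.

So it needs amending. CHIR99021 stays, because Nr5a1 induction relies on it. On day 4 I'll switch to 20 μM IWR1, to inhibit WNT, with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KSR. BMP's ovarian role in embryos tempts me to drop it, but functional Sertoli-like cells arise with it present. On day 8 I'll take Nr5a1-high, PDGFRα-negative cells, also gating on high Sox9 if the line has a reporter for it, and stain a sample for AMH and PAX8 before committing to sequencing.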